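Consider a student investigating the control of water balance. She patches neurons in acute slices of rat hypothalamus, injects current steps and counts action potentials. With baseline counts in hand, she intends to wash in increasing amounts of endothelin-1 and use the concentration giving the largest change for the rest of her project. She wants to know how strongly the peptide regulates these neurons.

The peptide reaches both neurons and contractile vessels. As a bookkeeping model, write firing at concentration c as

F(c) = F₀ × N(c) × V(c).

Here F₀ is firing in time-matched vehicle, N is the neuronal effect, and V is the fraction of firing that survives the disturbance from constriction.

She wants N but measures N × V. At nanomolar concentrations, V can approach zero, producing silence whatever N is. Maximizing the change therefore favors the artifact. Vehicle leaves V at one, and an antagonist can restore both factors, so neither separates them.

It follows that N = F/F₀ only where V = 1, which needs independent verification. She should apply 50, 100 and 200 pM to separate fresh slices while imaging a large vessel near the pipette. Her working dose is the highest with unchanged vessels, stationary tissue and series resistance within 15% of baseline for 30 minutes. Sufficient current should still evoke spikes.

About 200 pM is likely, but that estimate comes from sparse mouse amygdala evidence. Her own recordings must establish the hypothalamic limit and whether N lies above or below one.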